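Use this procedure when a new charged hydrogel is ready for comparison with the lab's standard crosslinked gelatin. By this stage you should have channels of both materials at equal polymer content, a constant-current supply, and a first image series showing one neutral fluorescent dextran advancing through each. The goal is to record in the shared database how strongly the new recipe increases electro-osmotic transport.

1. Extend the comparison to 3, 10 and 70 kDa dextrans, covering your intended solute's size. This matters most. Across that span, mobility may halve in 2% gelatin but increase by half with an anionic polymer, shifting the ratio roughly threefold.
2. Work in the final medium, because serum can slow transport.
3. Determine resistance R for each gel, since composition alters the field. At current I and length L, E = IR/L. Repeat during long runs, as rising resistance can indicate polymer loss.
4. Record front speeds over equal powered and unpowered periods in three or more channels per gel. Use μ = (v_on − v_off)/E to discount diffusion.
5. Graph μ against size. Other groups' findings vary, so establish each slope's direction yourself. An upward slope warrants a tracer charge check but may be genuine.
6. Enter a separate ratio for each size, because hindrance need not cancel between gels. Merge them only when both gels' large-to-small mobility quotients agree within error. Label size-dependent values as tracer transport, since they do not give fluid velocity.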